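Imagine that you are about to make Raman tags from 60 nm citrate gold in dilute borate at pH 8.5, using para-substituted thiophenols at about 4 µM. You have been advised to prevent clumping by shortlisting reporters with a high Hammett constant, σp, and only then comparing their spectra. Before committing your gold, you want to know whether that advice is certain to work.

**1. Will the recommended reporters keep this colloid dispersed?**

Yes. Gold freshly coated with nitro (σp 0.78), cyano (0.66) or trifluoromethyl (0.54) thiophenol keeps its plasmon absorbance as well as uncoated gold does. Aggregation sets in below about −0.2. Methoxy (−0.27) costs most of the absorbance after centrifugation, while hydroxy (−0.37) and amino (−0.66) bring down all the gold. A good spectrum or a polar group is therefore no protection. You need not chase the highest value, since chloro, phenyl and unsubstituted thiophenol also work.

**2. How do you put the advice into practice?**

Take the shortlist and find bands that do not overlap. Nitro at 1336 cm⁻¹ and cyano at 2225 cm⁻¹ are one pair that can be told apart as mixed antibody tags. Start with 1 mL of colloid containing 2.6 × 10¹⁰ particles in 2 mM borate, pH 8.5. Vortex in 2 µL of 2 mM reporter in acetonitrile and rotate the tube for 5 min. Pellet for 10 min at 5,500 rpm, adapting the speed to the rotor. Take the pellet up in 1 mL of the same buffer and use it without delay.

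**3. When would you need a test, and what would it be?**

The assurance does not extend to storage, salt or serum, or to different particles, buffers, doses or reporters, including charged groups and ortho or meta isomers. For those, treat three aliquots under the intended conditions with the candidate, 4-nitrobenzenethiol or acetonitrile alone. Spin and resuspend them alike, altering conditions until both controls remain dispersed. Accept a candidate of any σp that stays red and matches their plasmon absorbance (539 nm at this size), and look again after adding linker and antibody. If it fails, go higher in σp, or screen replacements singly if it was already high.

Your planned coating falls within the established conditions, so proceed with nitro and cyano.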